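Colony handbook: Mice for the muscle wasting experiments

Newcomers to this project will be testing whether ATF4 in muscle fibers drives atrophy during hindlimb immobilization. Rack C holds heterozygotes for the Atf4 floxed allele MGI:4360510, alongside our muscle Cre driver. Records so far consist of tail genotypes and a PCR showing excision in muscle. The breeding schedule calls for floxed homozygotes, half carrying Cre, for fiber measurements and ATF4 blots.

Treat this stock as null until shown otherwise. Its loxP cassette is reported to break the first splice donor, leaving even Cre-negative homozygotes without ATF4. Excision PCR cannot detect that. The evidence comes from a single colony and does not include muscle protein, so check as follows.

1. Read the sequence across each insertion, including noncoding exon boundaries, because removing a selection cassette may leave a junction broken.
2. Mate heterozygotes without Cre. Look for under 25% homozygous weanlings, small eyes, low weight and early deaths, since these suggest a germline knockout.
3. Above all, blot thapsigargin-treated myotubes from homozygotes and wild-type littermates. Resting cells make too little ATF4 to distinguish them. Probe phospho-PERK to show that the drug worked.
4. Correct for background and loading, then divide the treated homozygote value by the treated wild-type value. Use several animals so that normal variation is visible.
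5. Keep the schedule only with a ratio near one, normal mice and protein loss after Cre. Partial expression demands wild-type controls throughout. Absent expression demands another validated allele or muscle-targeted knockdown, because body-wide deficiency cannot isolate muscle's role.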